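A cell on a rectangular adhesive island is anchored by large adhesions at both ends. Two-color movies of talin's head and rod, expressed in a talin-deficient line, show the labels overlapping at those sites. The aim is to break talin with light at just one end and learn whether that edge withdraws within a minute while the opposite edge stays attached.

An edge withdraws when too few talin molecules remain connected. In a simple steady state, the disconnected fraction is opening rate / (opening rate + rejoining rate).

The dark end needs slow opening, which AsLOV2-Zdk2 provides by bearing talin's load for minutes. The lit end needs fast opening, which repeated 458 nm pulses near 3 mW/cm² supply. Slower rejoining raises the fraction further, so connect head and rod with the V416L variant, about threefold slower than wild type.

PhoCl and PhoCl2c would avoid rejoining, but neither tension nor far brighter light assures their prompt opening.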